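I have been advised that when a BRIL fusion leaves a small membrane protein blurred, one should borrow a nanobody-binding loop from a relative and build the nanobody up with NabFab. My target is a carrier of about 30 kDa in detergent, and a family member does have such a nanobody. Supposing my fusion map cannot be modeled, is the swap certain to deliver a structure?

No, but it is the right default. In human MTCH2, a carefully designed BRIL fusion leaves the target unmodelable, while the UCP1 loop with enlarged nanobody pMb65 gives buildable maps at roughly 3–4 Å. Other targets and donor nanobodies are untested. The nanobody probably holds more firmly than BRIL, although the graft and binder could instead steady MTCH2 itself, which would make transfer less predictable.

Give any BRIL data a target-masked refinement first, since processing may explain part of the advantage. If the carrier stays blurred, choose a poorly conserved, mutation-tolerant loop that matches the donor loop in position and approximate length, and swap it. Make the nanobody NabFab-compatible. Mix carrier, nanobody, NabFab and anti-Fab nanobody at 1:1.5:2:2.5 by moles overnight at 4°C, then run size exclusion.

A usable chimera retains activity and coelutes with all three binders. Redesign one that fails either test, and take one that passes both to grids and target-masked refinement before you spend more time on linkers.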